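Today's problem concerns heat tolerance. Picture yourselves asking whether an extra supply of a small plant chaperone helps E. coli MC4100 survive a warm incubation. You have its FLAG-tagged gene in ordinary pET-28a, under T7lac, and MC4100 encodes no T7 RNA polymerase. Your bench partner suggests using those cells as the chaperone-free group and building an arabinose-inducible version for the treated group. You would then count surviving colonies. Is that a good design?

A quick reading of those counts would treat one group as chaperone-free when nobody has looked. Consider E. coli U65, which also lacks T7 polymerase. There, a modified pRSFDuet-1 plasmid with a T7lac promoter makes the regulator RutR above its native level, in amounts that follow the IPTG dose. That result doesn't tell us what your pET plasmid will do. But if it behaves similarly, your negative control could contain chaperone, and your new construct could be unnecessary.

So begin with an immunoblot. Grow the cells with 0, 3, 10, 100 and 1000 µM IPTG, collect them all at OD600 0.6, and probe for FLAG beside cells carrying empty vector. Normalize to total protein.

Do the bands rise to a useful level? Keep the plasmid. Are they all alike? Keep it only if that one level serves your purpose. Are they missing, too faint, or excessive even without inducer? Then try another promoter. Whichever you see, make empty vector, given the same inducer dose, your chaperone-free group.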